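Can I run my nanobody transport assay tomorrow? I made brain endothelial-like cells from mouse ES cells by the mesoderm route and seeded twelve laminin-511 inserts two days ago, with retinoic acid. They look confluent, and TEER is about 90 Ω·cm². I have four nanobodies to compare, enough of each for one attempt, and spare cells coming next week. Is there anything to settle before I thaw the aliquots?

Leave them frozen. Unlike many human iPSC models, which peak at about 48 hours, these cells need roughly a week to seal. Tomorrow, leakage could make all four nanobodies look similarly permeable. Your low reading is no reason to discard the plate.

Feed daily with medium containing 10 µM retinoic acid, and track TEER as (resistance − blank) × area. Aim for day 7 or 8, letting the plateau decide within days 5–10. Use inserts at or above 300 Ω·cm².

Your coating may stop you getting there, because laminin-511 tends to give only around 200. For next week's cells, use 80 µg/mL collagen IV with 20 µg/mL fibronectin and seed 1 × 10⁶ strained cells/cm². Expect about twice the resistance, and save your aliquots for that plate if this one stalls.

Include a non-transported nanobody, since the cutoff was set for antibodies and needs checking with smaller cargo. These expectations come from just one cell line, so trust your own daily curve when choosing the date.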